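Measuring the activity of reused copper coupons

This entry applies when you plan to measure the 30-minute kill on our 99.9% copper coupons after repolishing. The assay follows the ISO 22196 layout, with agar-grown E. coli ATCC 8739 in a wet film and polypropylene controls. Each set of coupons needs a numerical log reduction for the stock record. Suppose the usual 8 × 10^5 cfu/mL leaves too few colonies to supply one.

1. Raise the inoculum to 2 × 10^8 cfu/mL in 1/500 nutrient broth. This is the step that widens the measuring range. In this system, going from about 10^5 to 10^9 cfu/mL brings no detectable decrease in the 30-minute log reduction, so survivors rise roughly in proportion to input. Staying dilute to stop cells from protecting each other gives up that range. The kill may hold because the metal keeps supplying ions and kills on contact, although scatter or detection limits could be hiding modest protection.

2. Obtain the additional cells from additional agar plates of the same medium and age. Do not turn to broth for a bigger yield, because liquid-grown cells survive copper better and would make the coupons seem less active.

3. Pipette 400 µL onto each copper and polypropylene piece, lay a 4 × 4 cm plastic cover on top, and keep them humid at 35 °C. The cover and humidity maintain the thin, wet film to which this advice applies.

4. Recover and plate cells from both materials after equal times, and calculate R = log10(polypropylene count / copper count). Equal timing accounts for changes in viability unrelated to copper.

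5. Before adopting the higher density, run it beside the usual one, because the effect of density is not consistent between laboratories. Use the same replicate cultures, controls for each density, and a single exposure short enough to count survivors from both. If R differs by more than the spread among replicates, density matters on our bench, and records made at the two densities are not interchangeable.

6. Hold the exposure at 30 minutes for the stock record, since longer contact kills more. When another project needs a different R, adjust the time, which sets it only loosely. With liquid-grown cells, 30 to 90 minutes is a starting range for roughly three to five logs.

7. Enter the density beside each result as a departure from the standard, so that readers know what was tested. Once step 5 shows agreement, use the dense inoculum for all repolished sets.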